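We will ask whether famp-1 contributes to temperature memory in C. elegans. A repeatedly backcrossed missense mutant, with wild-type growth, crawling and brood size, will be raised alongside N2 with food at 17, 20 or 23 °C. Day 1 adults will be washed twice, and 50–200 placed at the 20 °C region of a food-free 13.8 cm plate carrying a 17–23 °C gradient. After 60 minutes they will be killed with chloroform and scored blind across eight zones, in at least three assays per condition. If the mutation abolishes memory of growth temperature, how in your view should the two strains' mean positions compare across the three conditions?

Because the worms start at 20 °C and are scored at a fixed time, a strain that moved too poorly to leave the centre could look as though it had no temperature memory. That would take a severe defect here. Each end is only about 7 cm away, while an adult crawling at roughly 0.1–0.2 mm per second covers some 35–70 cm of track in an hour. The mutant crawls like wild type, so it has ample time to disperse, and its normal growth and brood size also argue against general sickness. Poor movement is therefore not a credible explanation.

N2 mean positions should follow growth temperature. Animals raised at 17 °C should shift towards the cold end, those raised at 20 °C should remain near the middle, and those raised at 23 °C should shift towards the warm end, although the means will fall short of the extremes.

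If memory is abolished, the mutant should have about the same mean position in all three conditions. With no remaining thermal bias, that will be near the centre, with animals spread broadly across the zones. Any fixed bias would shift all three means together.

The informative comparison is the interaction between strain and growth temperature, with each assay as a replicate. Plotting mean position against growth temperature should give a clear positive slope for N2 and an essentially flat line for the mutant.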